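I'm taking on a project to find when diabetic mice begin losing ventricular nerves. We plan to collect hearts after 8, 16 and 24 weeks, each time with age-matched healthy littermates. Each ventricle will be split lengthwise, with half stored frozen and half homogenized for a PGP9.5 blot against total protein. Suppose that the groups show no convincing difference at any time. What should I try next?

The usual worry would be that aging obscures the effect of disease, but the littermates at every time point cover that. What bothers me is that a single protein stands for a cell type in a sample made mostly of other cells. "Specific" only describes the places originally surveyed, and an unsurveyed producer gets lumped in with the intended one. I remember that Aldh1l1, used to direct gene deletion to brain astrocytes, also occurs in tongue Schwann cells, so effects in peripheral nerves can be misassigned.

My overlooked producer is the cardiomyocyte. Its contribution would prop up the band as fibers vanished, and I'd date the neuropathy too late or miss it. I don't know whether diabetes also changes myocyte expression.

Even in healthy mice, myocytes make roughly three-quarters of myocardial PGP9.5 (UCHL1), going by limited evidence. Losing half the nerves would take only about 15% off the band at best. This blot can't measure innervation, so I'd turn to the frozen halves before adding later time points. I'll cryosection and post-fix one piece to check that fibers survive, then co-stain PGP9.5, cardiac troponin T and tyrosine hydroxylase. In matched regions, I'll divide fiber area outside myocytes by myocardial area, and express each heart's mean relative to its age-matched controls.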